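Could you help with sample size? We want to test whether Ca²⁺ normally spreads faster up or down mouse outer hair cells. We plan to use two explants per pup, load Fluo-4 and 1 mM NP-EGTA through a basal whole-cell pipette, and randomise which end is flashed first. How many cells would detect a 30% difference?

Before counting, notice that all your cells share an intervention that can affect the outcome. Replication only makes that kind of bias more precise. Microbiologists face it with Congo red, which can inhibit fragile mutants, so that plate after plate understates their polysaccharide.

Your pipette feeds a chelating cage into one end, probably creating a Ca²⁺ sink. Patching there can produce a false twofold asymmetry, dwarfing the difference you seek.

Base your numbers on intact cells instead. Load NP-EGTA AM and Fluo-4 AM at 20 µM each, with 250 µM sulfinpyrazone, for 40 minutes at 37°C, then rinse and flash without patching. Run a pilot comparing directions within batches at similar amplitudes, and use its variation between cells and pups for your power calculation.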